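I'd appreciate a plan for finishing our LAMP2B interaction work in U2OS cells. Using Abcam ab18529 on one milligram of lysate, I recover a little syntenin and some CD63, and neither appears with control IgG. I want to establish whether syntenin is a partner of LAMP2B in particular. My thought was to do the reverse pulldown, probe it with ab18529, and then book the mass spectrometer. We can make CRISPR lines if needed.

Blot your ab18529 eluate specifically for LAMP2A, using ab18528, before you book anything. Your antibody can recover a substantial amount of that isoform, which associates with CD63 and Alix, so a little syntenin could be arriving with it. IgG does not control for this, and a reverse pulldown read with ab18529 could make the same mistake again.

Set up the check with four equal portions of a 0.5% NP-40 lysate, using 0.15% NP-40 for washes. Precipitate with ab18528, ab18529, a pan-LAMP2 antibody and matched IgG. Examine every eluate with both isoform antibodies and for syntenin, CD63 and Alix. If ab18529 has recovered LAMP2A, you have two baits on those beads.

Next, calculate syntenin signal divided by LAMP2A signal for each isoform pulldown, from unsaturated exposures of the same blots. If the ratios are close, LAMP2A alone may account for your syntenin. The comparison is crude, since a tail antibody may compete with partners.

With mixed capture, the deciding experiment uses your CRISPR capability. Target exon 9A to eliminate LAMP2A alone, verify that the input retains LAMP2B and syntenin, and precipitate again. Call syntenin a LAMP2B partner if it still comes down there and stops coming down in cells without LAMP2B. If removing LAMP2A removes the band, the association depends on LAMP2A. You could alternatively capture tagged LAMP2B at roughly endogenous expression, keeping its tail free.

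Should mass spectrometry have to come first, include an ab18528 sample. Hits favoring ab18529 are only candidates, and shared hits stay unassigned, with common luminal peptides unable to identify the bait. State in your report that the antibody also recovers LAMP2A.

The ratio and genetic tests have not been validated as a protocol, and the warning rests on qualitative evidence from one human line. Try your lot on LAMP2B-null lysate too, where LAMP2A recovery would distinguish real cross-reactivity from association between the isoforms.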